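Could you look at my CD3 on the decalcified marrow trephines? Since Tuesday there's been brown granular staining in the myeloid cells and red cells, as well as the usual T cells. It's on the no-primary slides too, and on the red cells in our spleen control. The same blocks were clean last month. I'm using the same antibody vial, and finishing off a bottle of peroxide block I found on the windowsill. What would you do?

I'd replace that peroxide block. Hydrogen peroxide breaks down in light and warmth, and what you describe is typical of unquenched endogenous activity: myeloperoxidase in the myeloid granules and haemoglobin in the red cells, both turning DAB brown. The no-primary slides clear your CD3 antibody, and the spleen shows that decalcification isn't responsible.

Use a new, in-date commercial block as directed, or make fresh 3% hydrogen peroxide (one part 30% stock to nine parts distilled water). Apply it for 10 minutes at room temperature and rinse well.

To confirm it in one run, take spare sections of spleen and one trephine, and compare:

- The old block without primary, which should reproduce the problem.
- The fresh block without primary, which should be clean.
- The fresh block with CD3, which should stain only the T cells.

If the background persists, I'd work through these:

- The block may not be reaching the tissue. Check that the step is still in the protocol, that the sections are fully covered and, on an automated stainer, that the dispenser is primed.
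- Marrow may need longer. Try 15 to 20 minutes, checking that the T cells stay strong. If bubbling lifts the sections, use 0.3% peroxide in methanol for 20 to 30 minutes.
- A detection reagent may have changed around Tuesday. Put DAB alone on a freshly blocked section. Brown cells mean residual peroxidase, whereas a clean section points to the detection reagents, so try another lot.

For an urgent case that still won't clear, alkaline phosphatase detection with a red chromogen avoids peroxidase altogether.

Once it's fixed, check every peroxidase stain that used that bottle and repeat the affected ones, especially granular markers such as MPO, where this background could pass for a real result. Log the incident and flag anything already reported to the pathologist. Date the new bottle and keep it tightly capped in the dark, at the temperature on the label.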